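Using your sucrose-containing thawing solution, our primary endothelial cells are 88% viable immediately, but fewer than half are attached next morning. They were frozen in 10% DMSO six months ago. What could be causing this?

My best bet is delayed death from freezing and thawing injury. An immediate dye exclusion count only shows intact membranes, so it misses cells that undergo apoptosis overnight. Osmotic stress during washout can add to this, particularly with prolonged sucrose exposure or an abrupt return to medium.

Thaw quickly at 37 °C, keep the sucrose step to the protocol's minimum, and add medium gradually over a few minutes. Spin gently, about 200 g for five minutes, since primary endothelial cells tolerate centrifugation poorly just after thawing.

The next possibility is poor attachment conditions. Coat with fibronectin at 1 to 2 µg/cm² or 0.1% gelatin, use fresh complete endothelial medium, and seed 5,000 to 10,000 viable cells/cm².

To separate these, split one vial between the sucrose protocol and direct plating, each on your usual surface and on fresh fibronectin. For direct plating, dilute at least twentyfold in warm medium, skip the spin, and change the medium once cells attach. Count at 4 and 24 hours. Better direct plating implicates the washout, better results on fibronectin implicate the surface, and attachment followed by loss everywhere suggests freezing or storage damage.

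If the washout is responsible and you still need it, compare sucrose with NaCl at the same measured osmolality. Strong sucrose solutions can be harsher than salt on attached endothelial cells, but this varies between labs and may not apply to thawed suspensions, so check next-day attachment before switching.

Six months is harmless in liquid nitrogen but can hurt at −80 °C, so check the storage history. If every condition fails, try another lot, or pool survivors in a smaller flask and rebank early.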